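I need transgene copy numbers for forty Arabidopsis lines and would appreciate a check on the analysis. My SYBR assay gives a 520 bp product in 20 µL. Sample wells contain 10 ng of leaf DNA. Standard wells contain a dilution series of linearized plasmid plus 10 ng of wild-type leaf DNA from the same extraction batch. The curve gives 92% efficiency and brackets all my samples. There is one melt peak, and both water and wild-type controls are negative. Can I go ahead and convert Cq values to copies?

A hasty review would call your counts inflated because you have a long SYBR product and a plasmid standard, and would send you back to repeat the plate with carrier. That concern applies when standards contain very little total DNA and consequently amplify less efficiently than DNA-rich samples.

Your standards each contain 10 ng of wild-type DNA. Standards and unknowns therefore both sit at about 0.5 ng/µL, with the same plant background. No standard is short of DNA, and there is nothing for extra carrier to correct.

Use the ordinary calculation. Fit Cq = m × log10(copies) + b to the standards, then calculate each unknown as 10^((Cq − b)/m), using one threshold throughout. Divide by the number of diploid genomes loaded to get transgene copies per diploid genome. An endogenous single-copy reference gene will give a better measure of that input than DNA mass alone.

Check that replicates agree, report their uncertainty, and repeat any line that falls between whole numbers. Your reaction recipe can stay as it is.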